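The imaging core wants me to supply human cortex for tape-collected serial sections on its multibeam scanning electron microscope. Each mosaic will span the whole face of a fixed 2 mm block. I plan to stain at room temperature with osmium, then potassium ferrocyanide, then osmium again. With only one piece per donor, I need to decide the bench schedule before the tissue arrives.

Ferrocyanide needs its own timing, without automatic square-law scaling. It leaches osmium from the outside inward and can eventually disintegrate tissue, but a 90-minute bath can leave gradients across a block this thick.

Having no spares for an edge-to-core pilot, I'll follow a validated 2 mm human brain protocol. I'll use 22 hours in 2% OsO4, four 30-minute rinses, 22 hours in 2.5% ferrocyanide and 6 hours in 2% OsO4, all in 0.15 M cacodylate at room temperature. Then I'll complete that protocol's remaining steps as written.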